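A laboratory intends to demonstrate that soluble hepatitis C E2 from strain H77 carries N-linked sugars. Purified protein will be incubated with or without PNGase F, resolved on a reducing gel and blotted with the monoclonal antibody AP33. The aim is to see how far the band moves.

The pairing of AP33 with PNGase F is what matters here.

**1. What will the blot show?**

Untreated E2 will appear, but the digested lane will be blank, although AP33 binds without glycans and still detects EndoH-treated E2.

**2. Does that mean the protein is gone?**

No. Digested E2 still stains with Coomassie, having dropped from about 65 to 35 kDa.

**3. How should the shift be measured?**

Run both samples on a Coomassie gel, and add an enzyme-only lane so that PNGase F, also near 35 kDa, is not mistaken for E2.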